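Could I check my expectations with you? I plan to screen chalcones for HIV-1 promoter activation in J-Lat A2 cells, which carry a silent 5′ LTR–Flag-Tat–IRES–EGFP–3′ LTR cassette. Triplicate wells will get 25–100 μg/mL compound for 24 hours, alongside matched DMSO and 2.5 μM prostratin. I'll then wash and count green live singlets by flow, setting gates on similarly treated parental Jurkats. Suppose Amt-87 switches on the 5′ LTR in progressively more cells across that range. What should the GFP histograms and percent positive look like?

I first ask what differs between your reporter cells and the parental Jurkats that set the gate. Both receive compound, so chalcone fluorescence and stress autofluorescence should largely cancel. The clones could differ slightly in uptake, but that difference would have to be very large to mimic bright EGFP.

The cassette itself doesn't cancel, so could the compound act through the IRES, the 3′ LTR or a neighbouring host promoter? Better IRES translation achieves little without a transcript, and the 3′ LTR sits downstream of EGFP and mainly transcribes away from it. Host readthrough is possible, but nothing here suggests enough to rival the Tat-driven 5′ LTR activation you are supposing.

Because Tat reinforces its own transcription, cells that switch on tend to become strongly green. I therefore expect roughly bimodal histograms, with a negative peak near the treated parental background and a broad, brighter population that grows with dose, plus some recently activated cells between them. Percent positive should rise from a low DMSO baseline across 25–100 μg/mL, with brightness among positives changing less than their number. Prostratin should give a similar bright population, although Amt-87 need not match its percentage or reach a plateau.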